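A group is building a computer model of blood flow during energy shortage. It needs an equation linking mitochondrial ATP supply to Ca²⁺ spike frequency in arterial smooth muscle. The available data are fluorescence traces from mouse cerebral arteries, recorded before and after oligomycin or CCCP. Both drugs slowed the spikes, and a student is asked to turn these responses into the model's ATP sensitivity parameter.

**1. Can the oligomycin response be used to fit the parameter?**

It cannot be used yet. With ATP synthase blocked, electrons back up in the respiratory chain and can generate reactive oxygen species (ROS), which can inhibit oscillations driven by IP₃ receptors. CCCP may slow spikes separately, by depolarizing mitochondria. Some or even most of the fitted ATP sensitivity could therefore be sensitivity to oxidants.

**2. Which measurements should come before the fit?**

Image arteries before and after vehicle, oligomycin (1 µM, 20 minutes) or CCCP (1 µM), each in the presence and absence of the mitochondrial antioxidant MitoTEMPO (10 µM). This comparison matters most.

Divide each cell's F/F₀ trace by its asymmetric least squares baseline to obtain spike amplitude and frequency. Track the slow plateau too, since a steady plateau argues against reduced Ca²⁺ entry. Express inhibition as 1 − after/before and compare it directly with and without MitoTEMPO, using one value per mouse and Welch's test for unpaired groups.

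Assay both total ROS and superoxide, with pyocyanin as the positive control and N-acetylcysteine as the negative. Use TMRE to verify that only CCCP depolarizes mitochondria. If possible, uncage IP₃, because release that survives oligomycin but fails when CCCP is added supports separate mechanisms.

**3. How should the outcome shape the model?**

If only oligomycin's inhibition is relieved, keep the rescued portion out of the ATP term. If both drugs' effects are relieved, ROS may underlie both. Before assigning any remainder to ATP, verify that MitoTEMPO prevented the ROS rise and that ATP fell. Should oligomycin prove inactive on repetition, combine it with CCCP to test whether CCCP drains ATP through synthase reversal.

Support for this mechanism is limited and reports conflict. Check the rescue in warm, pressurized arteries, where ATP may matter more.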